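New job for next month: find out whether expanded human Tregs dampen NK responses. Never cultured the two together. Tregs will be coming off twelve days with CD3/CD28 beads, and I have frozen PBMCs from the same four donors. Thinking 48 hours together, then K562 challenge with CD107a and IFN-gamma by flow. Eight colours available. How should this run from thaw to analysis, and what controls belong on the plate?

A day ahead, debead the Tregs, check FOXP3 and rest them in low IL-2. Thaw autologous PBMCs, rest overnight, then negatively select NK cells. Check purity, label with 5 µM CFSE for 10 minutes, quench and wash.

Wash the Tregs and plate with 50,000 NK cells per round-bottom well at Treg-to-NK ratios of 2:1, 1:1 and 1:4 in 1 ng/mL IL-15. Use IL-2 instead to test cytokine competition. After 48 hours, add 50,000 K562 and anti-CD107a, then monensin and brefeldin A an hour later. At five hours, stain viability, CD3, CD56, CD4 and CD16, then fix, permeabilise and stain IFN-gamma. Leave FITC for CFSE.

Include NK cells alone (labelled and unlabelled), Tregs alone, identically expanded conventional CD4 cells to control for crowding, TGF-beta as a suppression control, and PMA/ionomycin. Run duplicates with and without K562.

Gate live CFSE-positive singlets and confirm CD56. NK cells cultured with activated T cells can acquire CD3 and stain CD4-dim, so excluding these could drop responders and mimic suppression. Rested Tregs may differ, so check your CD3-positive NK fraction. Subtract no-K562 background and compare within donors, checking NK survival so death isn't mistaken for suppression.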